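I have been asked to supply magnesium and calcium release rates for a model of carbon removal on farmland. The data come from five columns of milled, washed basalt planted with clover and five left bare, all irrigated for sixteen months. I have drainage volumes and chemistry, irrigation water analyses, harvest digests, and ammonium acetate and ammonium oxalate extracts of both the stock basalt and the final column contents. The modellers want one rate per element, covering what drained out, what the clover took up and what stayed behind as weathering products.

The term that could wreck this rate is what stayed behind. My instinct is to take final extracts minus stock extracts, but that assumes the basalt's own contribution holds steady. Newly milled basalt, however well washed, can give these reagents more than weathered basalt does, probably because leaching removes fines and damaged surfaces. My difference would be new products minus lost extractability. Since the extractable pools can be around ten times drainage and harvest combined, a background drop of a tenth could erase the whole rate.

So I will build the numbers this way.

1. I will confirm that stock and final solids were extracted identically. Each pool in moles is (extract molarity − reagent blank molarity) × extract volume in litres × column dry mass / subsample dry mass.

2. I will tabulate starting and final acetate-extractable and oxalate-extractable pools, calling their difference a net change in extractability. A negative entry would not rule out precipitation.

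3. For the model, I will sum concentration × volume over all drainage collections, subtract inputs, add clover uptake and divide by rock mass and elapsed time. That is a minimum release rate. The extraction difference stays out, since a negative value would cancel dissolution that really happened.

4. I will estimate the clover's effect from planted minus bare columns, with uncertainty from the replicates. Both had sixteen months of leaching, so this is a fair relative comparison.

5. I will plot the drainage for an early pulse, which would fit the loss of very reactive material. Solids saved after it might make a better baseline, though that is untested and would miss early precipitates.

6. I will compare extract element ratios with the basalt's minerals and glass, and request grain imaging. Supersaturated drainage would not be proof of precipitates. Without independent evidence, secondary formation stays unresolved, and final pools are upper bounds on the secondary material these reagents recover.

The milling explanation is an inference, and I have no correction factor to borrow. The modellers will get rates clearly labelled as minima.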